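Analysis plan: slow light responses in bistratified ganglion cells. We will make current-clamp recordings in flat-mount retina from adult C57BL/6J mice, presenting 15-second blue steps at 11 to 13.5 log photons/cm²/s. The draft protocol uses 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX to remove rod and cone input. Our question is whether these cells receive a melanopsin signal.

These drugs can spare some OFF signaling, leaving hyperpolarization throughout the step and bursting at offset, which population spike recordings may miss. We will therefore add the GluK1 kainate antagonist ACET (1 μM), which largely removes this leakage, before expecting flat traces or crediting melanopsin. Because results differ between labs, we will check each cell before and after ACET, subtracting baseline voltage from that in the last five seconds of light and inspecting offset separately. Only slow, intensity-dependent depolarization that survives ACET will count as a candidate melanopsin response.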